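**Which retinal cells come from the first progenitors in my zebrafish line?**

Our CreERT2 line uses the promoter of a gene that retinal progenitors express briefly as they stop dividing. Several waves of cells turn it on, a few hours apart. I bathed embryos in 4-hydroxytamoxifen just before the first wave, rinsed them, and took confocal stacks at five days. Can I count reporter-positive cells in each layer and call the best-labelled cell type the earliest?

Reading an early pulse as a label for early cells is the usual approach, but it overlooks how much Cre each wave makes. Activity can outlast the rinse, and a later wave with a stronger driver may recombine better. In mouse mesoderm, the bias can be about threefold. Its link to Cre level is correlative, and your promoter may behave differently, so check it.

Stain embryos from each wave together for the oestrogen receptor domain after equal drug exposure, image them identically, and compare nuclear intensity. A rise warns of bias towards later cells. Also pulse and rinse before the promoter turns on. Label above the vehicle control gives a lower bound on how long activity persists.

Then get the order from a series of progressively later pulses in stage-matched embryos. At five days, divide labelled cells by total cells for each type, comparing within each retina. The type that loses label first stopped expressing the driver first.

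To mark that type selectively, find a driver the later waves lack. Pulsing even earlier may just give sparse label.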